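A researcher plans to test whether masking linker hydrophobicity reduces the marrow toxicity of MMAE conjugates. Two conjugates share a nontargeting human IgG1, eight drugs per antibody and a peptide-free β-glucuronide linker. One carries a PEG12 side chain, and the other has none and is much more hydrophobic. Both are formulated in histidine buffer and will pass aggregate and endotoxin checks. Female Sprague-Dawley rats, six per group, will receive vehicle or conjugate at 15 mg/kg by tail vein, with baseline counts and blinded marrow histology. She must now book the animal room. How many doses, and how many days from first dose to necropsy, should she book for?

The schedule depends on when the two conjugates should differ most in marrow injury, so start with delivery. Neither antibody has a target, and the glucuronide linker should be fairly stable in plasma. The hydrophobic conjugate should be taken up nonspecifically and degraded faster, releasing an earlier, higher pulse of MMAE over the first day or two. The PEG12 version should spread its release over longer.

Next, consider whether one dose is sufficient. At eight drugs per antibody, 15 mg/kg carries roughly 0.55 mg/kg of MMAE, a substantial marrow challenge for a rat if released quickly. Accumulation should therefore be unnecessary. Repeated dosing would also allow antibodies against human IgG, and possibly PEG, to develop after a week or so, potentially changing clearance unequally between groups. A short study with one injection avoids that complication.

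The deciding issue is that marrow does not preserve a record of its injury. MMAE kills dividing precursors within a couple of days, and cellularity falls over roughly three to five days as mature cells leave without replacement. Surviving progenitors then repopulate it. By two or three weeks, the more severely injured group could look normal or even hypercellular, hiding or reversing the comparison. Sampling at one day has the opposite weakness, showing mitotic arrest before depletion has developed.

Finally, slower release could merely postpone the PEG12 injury. However, that conjugate's circulating concentration is also highest in the first few days, so substantial toxicity should be becoming visible by the fourth. Reticulocytes in the terminal blood count will reflect current production, although neutrophils may lag. The conclusion will apply to acute injury.

She should book one dose, with necropsy four days later, counting dosing as day zero and adding acclimation and baseline bleeds beforehand. The single dose is a firm recommendation, while the best day could be one either side. Because the unmasked conjugate risks severe toxicity at this level, she should arrange twice-daily welfare checks with predefined humane endpoints.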